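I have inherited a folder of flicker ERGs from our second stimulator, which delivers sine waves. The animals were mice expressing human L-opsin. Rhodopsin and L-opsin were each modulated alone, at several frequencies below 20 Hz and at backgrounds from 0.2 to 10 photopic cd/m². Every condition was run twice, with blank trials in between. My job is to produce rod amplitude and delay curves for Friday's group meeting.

The usual approach is to plot the Fourier magnitude at the stimulus frequency and convert phase to delay. Its flaw is that magnitude discards sign, while a reversal masquerades as half a cycle of delay. In these mice, rhodopsin modulation at about 2.5 to 10 cd/m² can yield something like an inverted cone response at nearly full strength. That can happen with sine waves as well as white noise, so I need to sort the conditions before drawing curves.

First, I will verify that the two stimulus types shared a mean chromaticity. I will then extract amplitude and phase from every run, including the blanks. Phase must be referenced to the modulated pigment's excitation, because a counterphase LED would introduce 180 degrees by itself.

Next comes the deciding comparison. For responses above the blank level, I will calculate cos(rhodopsin phase − L-opsin phase) at the same frequency and background. Values near −1 across frequencies, together with similar amplitudes, indicate the inverted cone-like type. One frequency is insufficient, since an ordinary rod delay could put the signals in opposition there. I will also compare each phase-versus-frequency plot with the dimmest one, my rod reference.

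Only backgrounds that behave like that reference will enter the rod curves. For those, I will report amplitude and calculate apparent delay in seconds as minus the slope of unwrapped phase, in degrees per hertz, divided by 360. Inverted conditions get their own figure with their measured phases, and I will not substitute zeros for them.

Finally, I will compare repeats, especially around 2.5 cd/m², where the response may be unreliable. Other labs have had mixed results, so these files must show me whether a transition occurs here. A reversal alone would not prove bad calibration, although I cannot exclude errors in the assumed spectra or pre-retinal filtering.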